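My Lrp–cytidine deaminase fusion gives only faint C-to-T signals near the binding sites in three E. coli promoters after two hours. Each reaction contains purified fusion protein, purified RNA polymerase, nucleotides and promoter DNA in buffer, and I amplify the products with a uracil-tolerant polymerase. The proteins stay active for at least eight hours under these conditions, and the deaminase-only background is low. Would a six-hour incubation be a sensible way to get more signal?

Yes, extend the incubation to six hours. Waiting can backfire when a fusion is expressed in dividing bacteria, where editing may peak around the first day and then fall, probably because the edited cells are outgrown. Your reactions contain purified components in buffer, so nothing reproduces and an edited molecule cannot lose ground to an unedited one.

Expect conversion of accessible sites to rise roughly as 1 − exp(−kt), where k is the editing rate and t is time. Incubate the deaminase-only control equally long, because background will accumulate too.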